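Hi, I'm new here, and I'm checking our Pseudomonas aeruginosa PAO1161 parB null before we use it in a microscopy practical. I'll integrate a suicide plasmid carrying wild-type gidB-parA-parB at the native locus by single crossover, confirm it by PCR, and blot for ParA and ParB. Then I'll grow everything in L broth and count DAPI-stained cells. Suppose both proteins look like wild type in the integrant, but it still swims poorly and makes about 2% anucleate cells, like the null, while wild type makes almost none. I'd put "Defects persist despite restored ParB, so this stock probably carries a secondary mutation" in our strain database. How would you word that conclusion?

The phenotype itself is believable. Poor swimming and a few percent anucleate cells fit loss of ParB, and 2% is distinguishable from almost none if enough cells are counted. Growth medium and staining are shared with wild type, so neither readily explains the difference. Too much or too little ParA or ParB can also disturb segregation, but your blots argue against a substantial dosage problem. They also make widespread loss of the integrated plasmid unlikely, since a small minority of segregants could not reproduce the full null phenotype.

The difficulty is what the null and integrant still have in common. They share any secondary mutation, but they also share the original engineered lesion. A single crossover adds a good copy while retaining the mutant allele, and leaves a duplication and the entire vector in the locus. Neither strain therefore has a normal version of this region, which lies close to the replication origin and just upstream of the ATP synthase genes. Altered neighbouring transcription or local chromosome organisation could persist with normal amounts of both proteins. Your PCR confirms integration and your blots confirm abundance, but neither shows that the region functions normally.

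That does not prove a local effect, and a secondary mutation remains possible. However, both explanations predict your result, so "probably" would attach a poorly supported verdict to the stock. Removing the lesion and vector together separates them, because a mutation elsewhere would survive a clean repair.

Record, "Swimming and anucleate-cell defects persist in a single-crossover integrant with wild-type ParA and ParB levels. Cause unresolved, as the locus retains the null allele, duplication and vector." I am confident this experiment cannot establish a secondary mutation, although a local effect is only a risk. Before blaming the stock, restore a sequence-verified, vector-free wild-type locus by a second crossover and rescore both defects.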